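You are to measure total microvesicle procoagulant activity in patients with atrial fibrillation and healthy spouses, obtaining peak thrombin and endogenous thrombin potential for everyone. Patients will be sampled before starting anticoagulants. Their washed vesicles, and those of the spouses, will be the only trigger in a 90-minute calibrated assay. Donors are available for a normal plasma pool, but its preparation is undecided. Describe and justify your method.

Model answer: Drug carry-over is the natural first thought, but sampling precedes treatment. The harder requirement is a number for everyone when the input is weak and the test medium contains something that counteracts it. The lowest inputs then yield responses that are delayed, scattered and incomplete, so the method fails on a particular class of sample.

Plasma counteracts vesicles through tissue factor pathway inhibitor (TFPI), which acts on factor Xa and early prothrombinase as well as tissue factor–VIIa. Many spouses' curves would be unfinished at 90 minutes. Their thrombin potential would be missing and their peaks overestimated, making them look more like any patients with raised activity.

I would omit corn trypsin inhibitor, which suppresses the vesicles' contact-pathway signal, and phospholipid, which obscures group differences. That alone is insufficient, so I would also disable TFPI.

To keep the blank flat, I would collect blood in low-contact-activation tubes, such as Sarstedt Monovette 0.106 M citrate, discarding the first. I would spin at 2,000 g for 15 minutes at room temperature, pool, respin and store at −80°C. Thawed plasma, for samples and calibrators alike, would receive inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Starting at 100 µg/mL, I would adjust the dose until weak samples finish while treated blanks show no thrombin.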